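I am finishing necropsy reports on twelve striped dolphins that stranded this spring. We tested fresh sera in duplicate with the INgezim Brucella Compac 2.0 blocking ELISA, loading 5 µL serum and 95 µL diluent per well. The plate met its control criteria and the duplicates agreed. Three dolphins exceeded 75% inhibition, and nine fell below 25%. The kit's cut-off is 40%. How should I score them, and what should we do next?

Score the three as seropositive and the nine as seronegative, using the ordinary 40% threshold. Dolphin sera tend to produce spurious inhibition in this assay when run at the livestock dilutions of 1:5 or 1:10. Your volumes already give 1:20, the provisional dilution for dolphins, so that concern gives you no reason to repeat the plate or dilute further. State the dilution in your reports. Since antibodies show exposure, follow up with culture and PCR, giving priority to cerebrum and cerebrospinal fluid.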